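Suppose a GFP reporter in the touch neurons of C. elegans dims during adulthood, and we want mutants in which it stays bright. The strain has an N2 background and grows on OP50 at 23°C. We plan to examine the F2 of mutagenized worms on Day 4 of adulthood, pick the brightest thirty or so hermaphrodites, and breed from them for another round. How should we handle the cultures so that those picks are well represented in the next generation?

Try a one-day FUdR pulse, followed by mating with young males after selection. Give 25 µM from 48 to 72 hours after egg preparation, then wash the worms onto seeded, drug-free plates. Pick on Day 4, six days after egg preparation, and add Day 1 wild-type males.

The reasoning starts from a product:

offspring recovered = hermaphrodites picked × mean viable offspring per hermaphrodite.

Bright animals are rare, which limits the first factor. Waiting for the reporter to dim shrinks the second, because hermaphrodites spend their sperm in the meantime. Males supply more, and it is tempting to stop there, since FUdR prevents eggs from hatching. Yet briefly treated hermaphrodites mated on Day 4 leave more progeny than those that are only mated, for reasons still unknown.

Is the gain guaranteed in your reporter line? No. It holds for the N2 background under these conditions, but your particular strain needs checking. Mate pulsed and untreated Day 4 animals singly, with matching transfers and plentiful food, and count viable young. Adopt the pulse if mating alone falls short and the treated worms clearly do better.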